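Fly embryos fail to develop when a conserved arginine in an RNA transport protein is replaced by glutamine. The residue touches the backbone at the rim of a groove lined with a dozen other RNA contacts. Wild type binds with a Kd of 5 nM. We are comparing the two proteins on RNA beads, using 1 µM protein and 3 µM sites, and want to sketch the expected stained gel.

Bands arise from protein that occupies RNA and stays through the washes. Mass action makes the bound fraction L/(L + Kd), where L is the concentration of free sites. Here L is at least 2 µM, so even a tenfold rise in Kd, to 50 nM, leaves about 98% bound. The dozen remaining contacts will probably hold through brief washes. Sketch a mutant band close to wild type, since embryonic failure does not measure affinity. Findings vary among labs, so test the prediction by measuring binding and dissociation rates with biolayer interferometry.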